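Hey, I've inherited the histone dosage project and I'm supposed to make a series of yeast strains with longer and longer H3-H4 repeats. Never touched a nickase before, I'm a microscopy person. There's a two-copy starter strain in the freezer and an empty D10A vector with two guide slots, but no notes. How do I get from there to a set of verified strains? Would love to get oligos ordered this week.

You'll clone guides that nick just outside the repeat, induce the nickase in dividing cells, and collect clones over time. Replication forks break at the nick, and repair from the wrong repeat can add copies.

1. Check your materials first. Send the vector for whole-plasmid sequencing to identify its marker, promoter and cloning sites. Streak the starter and confirm that its two copies lie head to tail, ideally by long-read sequencing, which also gives you the real flanks.
2. Design guides in CRISPOR or Benchling. Choose 20-base targets beside an NGG PAM in unique DNA within a few hundred bases of each end of the array. Take three per side, covering both strands, since performance depends on strand and fork direction and efficiency scores predict it poorly. Avoid anything within the repeat or at the native histone loci.
3. Order once you have the vector map, adding its cloning overhangs and leaving out the PAM. Include qPCR primers for ACT1 and a repeat-specific sequence, so the native H3-H4 genes don't confuse the count.
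4. Clone each guide alone and rank them by copies gained per generation over three days, inducing as below. Then pair the strongest with each guide from the other flank, even those that do little alone. A moderate or weak partner can boost a strong nick, while two strong nicks can add little or stall, though only testing will identify your best pair. Sequence all plasmids and transform with the nickase off. Carry the empty vector as your control.
5. Induce three transformants of each at 30 °C under selection, diluting about 1:100 daily. A GAL promoter usually needs raffinose pregrowth followed by 2% galactose. Run qPCR and freeze samples in 15% glycerol every two days for about ten days.
6. Plate several time points from the best pair without inducer, and screen 12 to 24 colonies each. Keep two or three independent clones per length, including small colonies, because excess histones can slow growth.
7. Lose the plasmid by nonselective growth, then confirm array length by long reads or pulsed-field gel. Freeze promptly and recheck copy number when you image.

If expansion stalls, reinduce your longest clone or try new guides, including a weaker one on one side. Measure histone protein and ploidy too, since yeast buffer histone dosage and extra copies won't necessarily give proportionally more protein.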